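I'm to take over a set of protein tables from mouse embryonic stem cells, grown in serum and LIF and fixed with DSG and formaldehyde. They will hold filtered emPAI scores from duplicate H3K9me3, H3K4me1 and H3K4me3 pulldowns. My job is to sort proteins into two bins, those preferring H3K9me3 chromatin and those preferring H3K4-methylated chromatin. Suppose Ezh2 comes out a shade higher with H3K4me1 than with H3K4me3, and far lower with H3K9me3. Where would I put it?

Ezh2 catches my eye because PRC2 gets mistaken for an enhancer binder when a tiny H3K4me1 advantage is allowed to decide between enhancers and promoters. Am I making that decision? I'm not, since both H3K4 marks feed the same bin. I could swap their order and get the same answer, with H3K9me3 far behind either one. The ordinary highest-average rule is all this job needs. I'll apply it across the table and put Ezh2 with the proteins that prefer H3K4-methylated chromatin.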